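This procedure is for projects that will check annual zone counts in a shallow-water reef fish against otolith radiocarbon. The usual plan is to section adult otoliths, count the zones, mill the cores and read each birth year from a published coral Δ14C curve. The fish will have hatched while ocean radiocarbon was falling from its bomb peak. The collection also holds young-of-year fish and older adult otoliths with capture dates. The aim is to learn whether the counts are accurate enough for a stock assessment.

1. Reserve about 8 to 10 analyses for local material of known date. This matters most, because a coral curve can fit its own points beautifully and still sit above what your fish record. Cores then match too late a year, and the fish come out too young.

2. Spread those samples over the adults' birth years. Combine young-of-year otoliths with archived adult edges, milled about 0.2 mm deep on the ridges beside the sulcus. Date each to the middle of its growth period, since it averages that period.

3. Do this wherever the coral grew. Freshwater can lower Δ14C, yet coral near an east Puerto Rico river reads above most north Caribbean red hind. One suspicion is that this comes from using a single colony in selected years, and another is that the water there really ran high.

4. Average the differences, reference minus local, and calculate age bias ≈ −mean difference / |reference slope|. Convert the confidence limits too. Small gaps count, as about 5‰ takes roughly two years off an age.

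5. Plot the differences against date, because an average can hide drift.

6. Keep the coral if the bias is within about a year and has no trend. Otherwise, our first bet would be a local curve. Add known-date samples, regress Δ14C on formation date and calculate 95% prediction intervals.

7. Confirm that juveniles live in the water the chosen curve represents, since estuarine, deep or upwelling-fed nurseries can differ.

8. Date each core as capture year − zone count + spawning time as a fraction of the year + half the years the core spans. Sum the squared residuals from the curve, then repeat with ages shifted one, two and three years each way to expose consistent miscounting.

9. Accept the counts when zero shift gives the smallest sum. If a neighbouring shift nearly ties, submit them as ages that could still be a year out.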